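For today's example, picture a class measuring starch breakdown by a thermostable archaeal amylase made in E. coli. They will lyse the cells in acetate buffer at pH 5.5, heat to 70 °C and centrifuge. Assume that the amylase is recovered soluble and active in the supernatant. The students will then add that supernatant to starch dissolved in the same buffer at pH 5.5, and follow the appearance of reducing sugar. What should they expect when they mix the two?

The usual approach is to heat, spin and trust the supernatant, and its flaw is that the spin only tells you about solubility in the solution you spun. Change the pH or the salt, and you have a new question. An archaeal reductase preparation, heated at neutral pH and then taken to pH 5.5, can largely precipitate. That comes from a passing observation, and we do not know why it happens. It is still a good reason to try a small sample first whenever a neutral preparation is headed for an acidic assay.

Now, you may have seen pH 5.5 in our example and started to worry. But look at where these cells are lysed. They are already in acetate at pH 5.5. The heating and the spin both take place in the assay buffer, and the amylase comes through dissolved and active. Adding it to the starch involves no drop in pH at all.

So the students should expect the enzyme to stay in solution and release sugar. They should use the heated supernatant just as planned.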